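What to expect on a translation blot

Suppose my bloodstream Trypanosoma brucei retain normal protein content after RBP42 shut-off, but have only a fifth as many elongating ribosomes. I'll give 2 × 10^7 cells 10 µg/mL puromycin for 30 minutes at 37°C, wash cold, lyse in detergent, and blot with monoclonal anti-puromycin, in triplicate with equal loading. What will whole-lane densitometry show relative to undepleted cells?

Expect a much fainter smear in the depleted lanes, with a background-subtracted signal of roughly 20% of that in undepleted cells, assuming the remaining ribosomes elongate at about their usual rate.

Puromycin mimics aminoacyl-tRNA and is joined to growing chains by active ribosomes, releasing labelled peptides of many lengths. With the same dose and labelling time, a fifth as many elongating ribosomes will make about a fifth as many of these products. Normal protein content means that equal loading compares similar numbers of cells, so the total-protein stain will look alike while the puromycin signal falls.

Could the antibody bind all that pre-existing protein and mask the drop? It recognises the puromycin adduct, which those proteins lack, and any stray cross-reactive bands should be slight beside the smear from a 30-minute pulse. They would not hide a fivefold difference.

Keep the exposure within the linear range, integrate the same molecular-weight span in every lane and normalise to total protein. The triplicates should show a clear reduction of around 80%.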